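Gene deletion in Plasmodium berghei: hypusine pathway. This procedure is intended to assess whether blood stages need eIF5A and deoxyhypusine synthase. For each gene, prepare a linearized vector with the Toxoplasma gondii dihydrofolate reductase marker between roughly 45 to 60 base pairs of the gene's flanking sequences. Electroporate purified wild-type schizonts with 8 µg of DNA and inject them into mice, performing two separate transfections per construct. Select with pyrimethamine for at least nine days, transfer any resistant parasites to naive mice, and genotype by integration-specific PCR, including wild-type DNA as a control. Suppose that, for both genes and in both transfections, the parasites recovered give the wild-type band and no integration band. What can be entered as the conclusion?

Gene replacement in P. berghei depends on homologous recombination at both ends of the marker. Efficient integration needs several hundred base pairs of homology on each side, and arms of roughly 0.5 to 1 kb are usual. Arms of 45 to 60 base pairs work in budding yeast, but in wild-type P. berghei, with no targeted break at the locus, they are expected to give essentially no integrants.

These constructs would therefore almost certainly fail even at a dispensable gene, and repeating the transfection repeats the defect. Parasites that survive pyrimethamine with an intact locus may carry the marker episomally, have acquired resistance mutations or have escaped selection. One might ask whether these two loci are inaccessible to recombination, but the short arms already explain the result, so accessibility has not been tested either.

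The entry should read: "No integration was detected at either locus. The homology arms were too short for reliable targeting, and no conclusion can be drawn about whether blood stages need eIF5A or deoxyhypusine synthase."

Rebuild both vectors with arms of about 1 kb, and transfect a similar construct against a known dispensable gene in parallel. Include a tagging or gene-restoring construct for each locus to show that it can be targeted. Repeated failure to delete, with those controls succeeding, would suggest essentiality, which conditional depletion could then test directly.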